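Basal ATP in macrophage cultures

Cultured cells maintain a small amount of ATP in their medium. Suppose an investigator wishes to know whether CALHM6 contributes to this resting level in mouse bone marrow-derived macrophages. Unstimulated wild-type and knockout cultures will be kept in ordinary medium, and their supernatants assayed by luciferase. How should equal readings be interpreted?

Equal readings are deceptive when brief calcium removal is used as a general test of CALHM6 function. That treatment reveals no dependence on the mouse protein, although prolonged exposure to poly(I:C) and LPS does. Here, however, the question concerns only unstimulated cells, and they are being measured in exactly that state. The ordinary interpretation applies.

Seed the genotypes at equal density, handle them gently, and collect medium after the same interval. Read ATP against nanomolar standards prepared in that medium, check LDH for gross differences in cell damage, and report the difference between genotypes with its confidence interval across independent cultures.

No difference is expected. CALHM6 protein is undetectable in resting macrophages, and even a three-hour collection with ATP breakdown inhibited gives roughly 10 nM in either genotype. Adding stimulants would replace the basal state with a different one, and so answer a different question.

Given matching values, the investigator should conclude that CALHM6 makes no detectable contribution to basal ATP release, and word the conclusion for resting cells.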